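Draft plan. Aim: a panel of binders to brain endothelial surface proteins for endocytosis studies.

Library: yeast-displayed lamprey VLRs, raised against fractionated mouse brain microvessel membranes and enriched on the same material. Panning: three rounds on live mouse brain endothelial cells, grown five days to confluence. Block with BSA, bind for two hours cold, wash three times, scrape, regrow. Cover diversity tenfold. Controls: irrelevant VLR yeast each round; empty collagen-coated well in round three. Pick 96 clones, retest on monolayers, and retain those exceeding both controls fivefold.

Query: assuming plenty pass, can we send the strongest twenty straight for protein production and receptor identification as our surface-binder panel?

What do the controls exclude? Irrelevant VLR yeast covers general stickiness. The empty well covers plastic and the collagen coat. Cold binding limits internalization, and tenfold coverage is reasonable.

What else could the library recognize? Brain microvessels are wrapped in basement membrane. It is insoluble and readily carries into membrane fractions. Both immunization and enrichment could therefore have favored binders to laminin, fibronectin and proteoglycans.

Would panning remove them? I doubt it. Over five days, endothelial cells lay down their own matrix. Scraping recovers that matrix along with the cells. The empty collagen well lacks these secreted components, so such clones could easily beat both controls fivefold.

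Can yeast reach matrix in a confluent culture? They are about five micrometers across, so intact junctions exclude them. But cultures have gaps and exposed fibrils, and two cold hours with washes can cause retraction. Even 1% exposure in a ten square centimeter well gives ten square millimeters. That is room for several hundred thousand yeast. Each displays tens of thousands of VLRs, so dense, fixed matrix gives a very strong grip. A scarce receptor offers far fewer contacts. A fivefold recovery advantage per round becomes 125-fold after three. Picking the strongest clones could deepen that bias.

So I would not send the twenty yet. I think a large share, possibly most, will bind secreted matrix. I am fairly sure of the risk, but less sure of the fraction.

First, screen all passing clones on matched five-day cultures that have been decellularized without protease. Set aside those that still bind. Then test the remainder as small soluble preparations for surface staining of live, nonenzymatically detached cells. Send the best twenty that pass both steps for full production and receptor identification.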